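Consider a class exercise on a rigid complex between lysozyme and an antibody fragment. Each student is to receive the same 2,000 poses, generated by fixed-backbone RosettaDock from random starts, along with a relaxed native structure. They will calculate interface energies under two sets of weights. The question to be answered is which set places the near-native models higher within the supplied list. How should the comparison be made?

The comparison is made by ordinary rescoring. Calculate each pose's interface RMSD to the known complex, and choose a near-native cutoff before looking at the energies. Score every pose with both sets of weights, leaving the coordinates unchanged, and sort each list. Then compare the rank of the best near-native model and the number of near-native models among the top ten.

Decoys of this origin cause trouble when a native's victory is taken to show that an energy function has no deeper minimum elsewhere. Random-start docking can leave deeper non-native funnels almost unsampled, so such a claim requires a stronger search, such as ReplicaDock or ZDOCK followed by refinement.

Here, however, the question concerns the order of a fixed list. Every pose that can affect the answer is already in the students' hands, and an undiscovered basin cannot change the order of those poses. No further sampling is needed. The students should rescore the supplied structures and report which weights rank that collection better.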